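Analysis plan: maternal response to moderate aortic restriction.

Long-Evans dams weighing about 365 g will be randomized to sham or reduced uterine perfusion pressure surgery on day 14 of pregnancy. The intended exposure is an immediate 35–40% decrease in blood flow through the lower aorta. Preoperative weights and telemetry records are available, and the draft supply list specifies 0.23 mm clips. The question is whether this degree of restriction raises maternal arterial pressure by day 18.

We will fix the gap by measuring flow in pilot dams before randomization. The listed 0.23 mm clip is unsuitable because it is nearly occlusive, reducing acute flow by around 85% rather than the commonly cited 40%.

Testing will begin at 0.43 mm, a provisional value from older calibration. A transit-time probe distal to the clip will record for ten minutes before and five minutes after placement under stable anesthesia. We will calculate 100 × (1 − postclip flow / preclip flow) per dam, widening or narrowing in small increments until reductions reach 35–40%.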